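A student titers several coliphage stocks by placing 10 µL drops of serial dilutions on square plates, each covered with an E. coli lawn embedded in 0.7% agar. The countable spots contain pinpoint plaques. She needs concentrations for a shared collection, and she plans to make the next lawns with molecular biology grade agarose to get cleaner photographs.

**1. Will the new material improve her measurement?**

It may well make it worse. At the same low percentage, agarose can give plaques half as wide as agar does, or smaller, and fewer of them. Its stronger gel probably hinders phage movement, which matters within a spot just as it does across a whole plate.

**2. Can she rely on her existing numbers?**

She cannot yet. Overlays of 0.5–0.75% agar can underestimate titer severalfold, even when replicate spots agree. She should start again with ordinary agar at 0.3% over a 1.5% base. The evidence covers few phages, so each of hers needs checking.

**3. How should she check?**

She should spot the same dilutions on fully set 0.2%, 0.3% and 0.5% agar, in duplicate on three occasions, holding host density, layer volume and incubation constant. Titer equals plaques divided by (0.01 mL × dilution). Once softening stops raising the log titer, she has reached the plateau. Within it, she should adopt the softest layer that sets reliably and keeps plaques separate, using whole plates if they merge within spots.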